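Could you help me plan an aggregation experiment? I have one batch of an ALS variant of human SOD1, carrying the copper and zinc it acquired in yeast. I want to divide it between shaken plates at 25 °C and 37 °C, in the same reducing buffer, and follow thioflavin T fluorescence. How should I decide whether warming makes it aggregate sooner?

The usual first move is to compare lag times directly, and that is right here. Extra controls become necessary when SOD1 is stripped and reloaded, since most free cysteine labeling disappears and a preparation effect could pass for metal protection. Your aliquots share one batch and undergo neither step. Match concentration, shaking and pH at each temperature, include replicate wells and blanks, and define lag time identically throughout. Repeat on separate days, and report a consistently shorter lag at 37 °C as an effect of temperature.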